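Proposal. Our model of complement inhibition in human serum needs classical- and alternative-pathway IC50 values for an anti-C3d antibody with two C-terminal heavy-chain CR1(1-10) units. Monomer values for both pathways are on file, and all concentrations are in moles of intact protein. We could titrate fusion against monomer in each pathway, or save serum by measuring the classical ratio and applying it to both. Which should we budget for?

Review. The proteins' very different masses might raise concern, but molar units take care of that. The cheaper option, though, treats the benefit of joining two units as a constant of the molecule. That benefit can depend on the target too, since a tethered partner gains most when another suitable site lies within reach.

Here the alternative pathway supplies clustered C3b, whereas classical convertases are built on C4b and appear to offer less advantage. Borrowing the classical ratio would make your modelled alternative-pathway IC50 roughly three to six times too high.

Budget for both titrations. Expect the fusion to be about twice as potent as the monomer classically, but 6 to 12 times as potent in the alternative pathway, probably owing to bivalent C3b binding. For each pathway, run both proteins on one plate at identical serum dilution, capture both plateaus, and enter the measured ratio as a separate model parameter.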